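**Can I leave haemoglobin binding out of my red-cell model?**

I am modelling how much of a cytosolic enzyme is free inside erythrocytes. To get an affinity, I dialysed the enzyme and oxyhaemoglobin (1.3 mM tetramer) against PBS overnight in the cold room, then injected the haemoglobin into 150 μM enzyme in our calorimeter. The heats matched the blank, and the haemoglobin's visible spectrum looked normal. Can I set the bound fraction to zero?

**Best answer:** Not yet. Even when cold, oxyhaemoglobin that concentrated can lose binding overnight without reductant, probably because autoxidation damages surface residues. Your spectrum only reports on the haem.

Start again with fresh proteins, gel-filter both into the same buffer, and promptly titrate 600–800 μM enzyme into 20–40 μM haemoglobin. Subtract an enzyme-into-buffer blank and base your model on that result, confirming any negative by pull-down. The evidence for this artefact comes from one system, so check whether a known binder recognises the fresh haemoglobin but fails with your old stock.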